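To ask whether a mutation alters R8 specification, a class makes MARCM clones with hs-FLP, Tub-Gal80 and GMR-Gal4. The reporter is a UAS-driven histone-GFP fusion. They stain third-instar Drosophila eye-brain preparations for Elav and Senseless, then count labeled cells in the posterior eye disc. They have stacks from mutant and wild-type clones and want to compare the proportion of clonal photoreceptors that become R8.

**1. When does green signal in this kind of preparation give a misleading count?**

The difficulty comes when axons are scored with a membrane reporter such as mCD8-GFP. With GMR-Gal4, Bolwig's nerve can be labeled in spite of Tub-Gal80, so a bundle crosses the disc and enters the brain even where no clone exists.

**2. Could that bundle enter this class's tally?**

No. Histone-GFP marks nuclei, and the class is counting within the eye disc. The nuclei belonging to the larval nerve sit far away, near the mouth hooks. Only its axons cross the disc, so it supplies no object that could be counted and calls for no correction.

**3. How should the comparison proceed?**

The class should treat green, Elav-positive nuclei as clonal photoreceptors in the usual way. For each disc, they divide the number that also contain Senseless by the total. They should use equivalent rows behind the furrow in both genotypes, score blind, and compare the proportions with animals as the replicates.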